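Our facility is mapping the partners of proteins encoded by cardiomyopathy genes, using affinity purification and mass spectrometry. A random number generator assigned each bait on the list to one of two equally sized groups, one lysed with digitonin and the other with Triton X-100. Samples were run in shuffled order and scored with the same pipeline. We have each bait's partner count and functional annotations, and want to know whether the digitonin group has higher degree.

Proteins with different biological functions tend to have different numbers of partners. This matters when membership of a group depends on function, as it does when disease genes are compared with the rest of the genome. Controls then need the same functional composition before a difference can be credited to disease involvement.

In this experiment, both groups came from one list and a random number generator decided membership. Function could not influence which detergent a bait received. Any imbalance is due to chance, which an ordinary randomisation test already allows for. The analysis will therefore compare the groups directly.

1. Define degree as the number of distinct partners passing the common scoring threshold. Fix that threshold before looking at the comparison.
2. Keep each bait in its assigned group, including baits with no detected partners. List technical failures by group, since losses that depend on detergent could distort the result.
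3. Plot both degree distributions and report their medians and quartiles.
4. Use the digitonin median minus the Triton median as the test statistic.
5. Shuffle the detergent labels across baits 10,000 times, preserving group sizes, and recalculate the statistic each time.
6. Calculate the two-sided p value as (b + 1)/10,001, where b counts shuffles with an absolute difference at least as large as the observed one.
7. Obtain a 95% interval for the difference by resampling baits with replacement within each group.

No function-matched sets are required. A clear difference can be read as an effect of detergent on the number of partners detected for these baits. It does not show that the additional partners are genuine, which requires separate validation, and it says nothing about how cardiomyopathy genes compare with other genes.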